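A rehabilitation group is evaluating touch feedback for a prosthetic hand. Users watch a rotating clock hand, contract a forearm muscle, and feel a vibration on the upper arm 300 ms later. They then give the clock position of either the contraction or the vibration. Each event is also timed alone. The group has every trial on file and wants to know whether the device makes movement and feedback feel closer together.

Baseline-corrected means cannot answer this. A user who times the wrong event on 5% of trials moves both means inward by about 15 ms with perception unchanged. The evidence lies in individual trials.

Express reports relative to the contraction, retaining those near the other event. Fix normal densities fA and fO from each user's baseline means and variances, adding 300 ms for vibration. Then compare three accounts.

The null uses these densities alone. The false-report mixture uses (1 − p)fA + p·fO for contractions and the reverse for vibrations, with one error rate p.

For causal inference, simulate 100,000 pairs A, O from those densities, whose variances are vA and vO. In milliseconds, set D = O − A, V = vA + vO + 10², and q = cL/[cL + (1 − c)/250], where L is the Normal(0, V) density at D and c is a free prior. The estimates A + D·vA/V and O − D·vO/V either replace the raw signals with probability q or are averaged with them at weight q.

Maximize each user's likelihoods and compare AIC, treating gaps under 2.5 as ties. Report p, each model's wins, and, as planned beforehand, results with and without users favoring false reports.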